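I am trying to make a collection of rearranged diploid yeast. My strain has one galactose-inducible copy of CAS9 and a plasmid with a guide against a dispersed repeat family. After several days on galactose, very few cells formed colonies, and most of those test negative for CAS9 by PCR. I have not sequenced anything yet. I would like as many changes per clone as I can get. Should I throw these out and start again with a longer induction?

Keep them, because they probably carry about three alterations each, excluding aneuploidy. Cutting at repeats greatly increases chromosome loss and loss of heterozygosity, and either can remove a lone CAS9 copy. A typical survivor probably acquired a few changes, lost the gene and stopped changing, while cells that kept cutting mostly died. Extra days therefore cost viability and add little.

1. Remove the guide plasmid, since Cas9 expression leaks on glucose in clones that retain the gene.
2. Sequence a pilot batch that includes the negative clones.
3. Count each paired terminal deletion and duplication as one candidate rearrangement, and confirm it with long reads or chromosome gels.
4. List the event that removed CAS9 separately, because you selected for it.
5. For more clones, induce for two to four hours and then switch to glucose. Expect a similar yield per clone with most cells surviving, instead of roughly one in a thousand.

These expectations rest on limited evidence, so compare both regimens in your pilot before scaling up.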